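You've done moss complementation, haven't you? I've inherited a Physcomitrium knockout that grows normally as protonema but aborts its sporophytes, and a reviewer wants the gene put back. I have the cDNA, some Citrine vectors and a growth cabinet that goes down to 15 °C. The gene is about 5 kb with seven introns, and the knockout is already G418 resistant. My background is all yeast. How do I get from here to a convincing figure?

I haven't done bench work myself, but I'd knock the cDNA into the native locus, much as in yeast, so its own promoter drives it.

- Build untagged and Citrine versions with 1 kb homology arms and hygromycin resistance. Use genomic sequence if the cDNA fails.
- Transform protoplasts using PEG and 15 to 30 µg of linear DNA. Select, release and reselect, then check junctions, copy number and ploidy.
- Grow three independent lines, wild type and knockout for four to six weeks at 25 °C, then shift to 15 °C with eight-hour days. Flood after two to three weeks.

Show capsules, mature sporophytes per 100 gametophores and Citrine localisation. Start testing the parent's fertility now, since lab Gransden strains often fruit poorly.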